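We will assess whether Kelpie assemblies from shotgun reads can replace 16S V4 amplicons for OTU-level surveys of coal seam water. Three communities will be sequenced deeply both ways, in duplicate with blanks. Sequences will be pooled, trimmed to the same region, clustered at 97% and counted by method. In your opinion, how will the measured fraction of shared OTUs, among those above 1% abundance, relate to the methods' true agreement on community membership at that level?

The main way for this comparison to understate agreement would be insufficient shotgun coverage, since Kelpie must assemble V4 from the small share of reads spanning it. As a rough estimate, 10 Gb of sequence gives an organism contributing 1% of the DNA about 30-fold coverage of a 3 Mb genome. Deep sequencing should therefore recover most OTUs at this level, with losses concentrated among rarer ones. Minor assembly or sequencing errors will largely be absorbed by trimming to the same region and clustering jointly at 97%.

The cutoff could also create apparent disagreement, because an OTU at 1.2% by one method and 0.8% by the other is present in both. This matters only if each list is filtered separately. Selecting OTUs above 1% in either method and then checking for their presence in the other avoids it.

Finally, Kelpie locates its target using primer sequences, so both methods could miss a lineage with divergent primer sites. That would limit how completely either describes the water, but it would not distort their agreement with each other, which is the quantity being measured.

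The measured shared fraction should therefore be a fair estimate of true agreement on membership above 1%, with no substantial bias in either direction, and it will probably be high. That would support substituting Kelpie for surveys of dominant OTUs in communities like these at similar depth, while leaving rare taxa and agreement in relative abundance as separate questions.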